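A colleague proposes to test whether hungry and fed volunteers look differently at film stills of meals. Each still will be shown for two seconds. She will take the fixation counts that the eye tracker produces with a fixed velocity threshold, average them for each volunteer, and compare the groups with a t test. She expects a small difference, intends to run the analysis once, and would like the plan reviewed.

Gaze data give the same answer on every run unless the analysis contains a random step. Fitting three-state hidden Markov models to two-second gaze on film stills is such a step. With the SMAC with HMM toolbox, scaling within conditions and one principal component, the random seed moves accuracy by a few points and changes whether weak classification is significant.

Her counts, however, come from a fixed threshold, and her t test involves no random fitting. Repeating either would return identical numbers. She should run the analysis once, as proposed, and report it.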